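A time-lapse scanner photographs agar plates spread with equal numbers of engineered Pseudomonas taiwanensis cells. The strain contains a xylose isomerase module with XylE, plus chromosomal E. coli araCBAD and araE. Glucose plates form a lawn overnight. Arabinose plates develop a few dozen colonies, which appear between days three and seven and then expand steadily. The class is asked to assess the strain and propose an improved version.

**1. What does colony expansion reveal about the strain as built?**

It may reveal very little. Only a tiny fraction of the cells formed colonies, and they did so at scattered times. This suggests selection of mutants, so appearance time must be recorded separately from expansion.

**2. Would a stronger transporter promoter be a sensible improvement?

It could make matters worse. In this background, araE can hinder arabinose growth even in single copy with its own promoter, while existing uptake suffices. Glucose plates miss the harm. The first design to try is araCBAD with its native divergent promoters and no araE.

**3. How should the class test that proposal?**

They should purify colonies derived from independent cultures, confirm prompt regrowth on arabinose, and sequence the cassettes. Recurring stops or frameshifts support dropping a gene, whereas missense changes need a deletion test. They should then rebuild the change in the unevolved parent and require both lag and growth rate to match the isolates. Results are not consistent across labs, so they should plate the old and new designs side by side.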